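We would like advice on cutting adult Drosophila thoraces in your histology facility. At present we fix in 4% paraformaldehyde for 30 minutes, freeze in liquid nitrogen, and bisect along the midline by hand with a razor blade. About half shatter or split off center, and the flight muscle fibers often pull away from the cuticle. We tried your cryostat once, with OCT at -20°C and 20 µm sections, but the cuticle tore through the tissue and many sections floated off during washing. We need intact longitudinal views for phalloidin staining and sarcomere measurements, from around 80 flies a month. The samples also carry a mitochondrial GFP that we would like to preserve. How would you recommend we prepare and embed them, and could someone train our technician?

We recommend agarose embedding and vibratome sectioning, which avoids freezing damage and preserves GFP. Thirty minutes may also be underfixing your thoraces, contributing to fiber detachment.

1. Remove the head, abdomen, wings and legs in relaxing buffer (PBS with 5 mM each of EGTA, MgCl2 and ATP) to keep sarcomere lengths comparable.
2. Fix in methanol-free 4% paraformaldehyde in that buffer with 0.1% Triton for one to two hours, making sure the thoraces sink.
3. Wash, blot, and embed on their sides in 5 to 7% low-melting agarose, several per block.
4. Cut 80 to 100 µm sagittal sections with a fresh blade and slow advance.
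5. Stain free-floating with far-red phalloidin in 0.3% Triton overnight at 4°C, and mount with spacers. Avoid alcohols, which compromise both labels.

Measure at least 10 µm below the cut surface, averaging across runs of ten sarcomeres.

Without a vibratome, bisect fixed, unfrozen thoraces on double-sided tape with a microtome blade, which is practical for 80 flies a month. If you need thin cryosections, sink them in 30% sucrose first, use charged slides, and dry the sections for an hour.

For training, please send us your technician's availability so we can confirm staffing, equipment and cost. We suggest comparing both cutting methods on about 20 spare flies before committing experimental samples.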